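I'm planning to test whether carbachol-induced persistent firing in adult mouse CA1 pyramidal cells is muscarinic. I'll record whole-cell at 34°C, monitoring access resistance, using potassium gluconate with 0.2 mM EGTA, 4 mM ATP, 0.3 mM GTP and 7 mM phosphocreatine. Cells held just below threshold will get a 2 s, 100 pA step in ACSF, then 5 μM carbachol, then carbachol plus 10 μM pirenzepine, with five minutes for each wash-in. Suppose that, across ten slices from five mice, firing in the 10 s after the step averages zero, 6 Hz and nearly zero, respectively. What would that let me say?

Because pirenzepine always comes last, its effect coincides with the longest period of whole-cell dialysis. Loss of signalling components could weaken persistent firing even with stable access resistance, as could desensitisation to carbachol. To explain this result, however, a response still producing 6 Hz after the first wash-in would have to disappear almost completely over the next five minutes, across nearly all ten slices. The recordings should last only roughly 15 to 20 minutes. ATP, GTP and phosphocreatine support G-protein signalling and phosphoinositide resynthesis, while the low EGTA preserves the calcium rise that triggers the plateau. Cholinergic responses ordinarily outlast this interval under such conditions, so modest decline is plausible but near abolition is unlikely.

Muscarinic blockade could also hyperpolarise the cell and reduce firing simply by moving it away from threshold. Holding cells just below threshold in every condition largely removes this explanation, provided the step still evokes a comparable spike train.

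The pirenzepine concentration limits how specific the conclusion can be. Its preference for M1 receptors is useful at nanomolar concentrations, whereas 10 μM substantially blocks other muscarinic subtypes too. That does not compromise the question being asked, which is whether carbachol acts through muscarinic receptors at all.

The result would support the conclusion that carbachol enables stimulus-triggered persistent firing in adult mouse CA1 pyramidal cells through muscarinic receptor activation. It would not identify M1 specifically or locate the receptors to the recorded cell. A few time-matched recordings in carbachol alone would document the response's stability, but the muscarinic interpretation is reasonable as the experiment stands.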